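A pepsin digest of bovine lactoferrin is about twentyfold less potent against at least one strain of Latilactobacillus sakei when digestion is stopped by heating than when it is stopped by raising the pH to 8.0. The usual stop, 80 °C for 15 min, can therefore make you underrate or discard an active digest. Use the pH stop by default, and remake and retest any heat-stopped digests you rejected.

**How do I make and stop the digest?**

A workable recipe is 5% (w/v) lactoferrin at pH 3.0 and 37 °C for 4 h, with porcine pepsin at 3% of the protein mass. Stop it by gradually adding 1 M NaOH to pH 8.0, where pepsin is inactive. This adds salt.

**Isn't lactoferricin heat stable?**

Lactoferricin is the best-known antibacterial peptide in these digests. Its stability does not guarantee the stability of the whole digest, whose activity likely depends on more than free lactoferricin. After filtration, the fraction below 10 kDa, where free lactoferricin should fall, has no detectable antibacterial activity, and the 10–50 kDa fraction is about sixtyfold weaker than the whole digest against L. sakei. Losses on the filters could contribute, but either way, test the whole digest before fractionating it.

**Does heat destroy the activity?**

Heat damage is possible but unproven. Raising the pH could instead increase potency, for example by changing peptide folding or solubility. The pH stop gives the more potent digest in either case.

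**Will this hold for my target?**

The advantage is established for one L. sakei strain in broth. For other bacteria, proteins, proteases or real foods it is unproven, but do not assume that heating is harmless.

The pH stop does not make the digest broadly potent. The digest merely matches intact lactoferrin against L. sakei, and is weaker than intact lactoferrin against at least some strains of Listeria monocytogenes, Escherichia coli and Staphylococcus epidermidis.

**What if I need a heat stop?**

Split a digest. Bring half to pH 8.0. Heat the other half at 80 °C for 15 min, cool it, and match pH, salt and volume. Compare minimum inhibitory concentrations against your target across independent digests, confirming that the unheated half inhibits and an enzyme and salt blank does not.

If the values stay within twofold, heating followed by pH adjustment is acceptable for that organism. If the heated half needs at least four times the concentration, keep the pH stop.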